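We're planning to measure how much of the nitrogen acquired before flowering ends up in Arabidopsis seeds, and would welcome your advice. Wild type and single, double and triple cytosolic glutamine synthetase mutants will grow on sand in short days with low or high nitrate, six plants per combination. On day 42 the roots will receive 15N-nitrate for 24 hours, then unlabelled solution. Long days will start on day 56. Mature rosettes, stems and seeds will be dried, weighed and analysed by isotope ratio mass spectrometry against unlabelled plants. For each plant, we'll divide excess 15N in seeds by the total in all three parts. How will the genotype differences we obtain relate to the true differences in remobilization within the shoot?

I'll start with the pulse, because these plants probably won't absorb equal amounts of tracer. The multiple mutants may be smaller, and nitrate supply will affect uptake. But each plant's seed label is divided by its own total shoot label, so a plant that absorbs half as much and distributes it identically gives the same answer. Uptake would matter only if enrichment fell close to natural abundance, which is unlikely after 24 hours with a normally enriched tracer.

Next I wonder whether label could enter the shoot late and go straight to the seeds without passing through the rosette. Sand holds nitrate poorly, and there are two weeks of unlabelled feeding before long days even begin, so little should remain in the pot by seed filling. Roots will retain some label and may export part of it later. However, they hold a minority of the plant's nitrogen, and that export would have to be both large and different between genotypes to distort the comparison. I expect a small contribution, and label that stays in the roots lies outside your shoot question anyway.

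Finally, I consider label that disappears before harvest. Glutamine synthetase mutants could release more ammonia, shrinking the denominator and flattering their remobilization. Yet they retain chloroplastic glutamine synthetase, and gaseous loss is normally minor. Even losing 5% of the shoot label from the leaves would only move a true seed share of 50% to about 53%. Shed seeds and dead leaves are similarly manageable if you collect them.

I therefore expect your genotype differences to match the true differences in shoot remobilization to seeds in direction and approximately in size, at each nitrate supply. Calculate each part's excess 15N as dry mass times nitrogen fraction times atom fraction excess, include silique walls with the stems, and proceed as planned.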